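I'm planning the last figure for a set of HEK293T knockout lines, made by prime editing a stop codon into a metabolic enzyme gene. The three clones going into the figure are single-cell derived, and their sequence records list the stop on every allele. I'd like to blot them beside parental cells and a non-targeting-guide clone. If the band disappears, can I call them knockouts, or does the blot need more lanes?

Your lanes are sufficient, and a missing band will confirm the knockouts.

Protein loss needs more careful controls when it is used to estimate editing in a transfected population. With a plasmid reporter in HEK293T cells, a targeted nickase lacking reverse transcriptase gives modestly less protein than a non-targeted editor, so the full decrease cannot automatically be assigned to the edit. That situation calls for nickase controls and amplicon sequencing.

Your samples, though, are homozygous clones whose genotype is already established by sequencing. You are not inferring an edited fraction from band intensity. The blot asks only whether cells carrying the stop on every allele lack the protein, and a nickase lane would add nothing to that answer.

Load equal amounts of lysate, include a loading control, and use a validated antibody that gives a clear band in the parental and non-targeting lanes. Show the genotypes next to the blot. If the band is absent from the three clones, describe them as sequence-verified knockouts confirmed by immunoblot.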